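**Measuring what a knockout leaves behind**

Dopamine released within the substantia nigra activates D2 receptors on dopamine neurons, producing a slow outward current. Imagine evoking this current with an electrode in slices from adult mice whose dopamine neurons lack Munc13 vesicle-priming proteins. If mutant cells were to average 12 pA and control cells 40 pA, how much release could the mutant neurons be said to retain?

The tempting answer, 30%, treats the two currents as alike in composition. In this preparation, however, the α2 adrenergic agonist UK14,304 reversibly removes a similar absolute amount from each, roughly half the mutant response and a sixth of the control response. Suppression of norepinephrine axons is the favored explanation, although an action on dopamine neurons remains possible.

Test several cells from both genotypes at −55 mV, with AMPA, NMDA, GABA-A and GABA-B receptors blocked. Once a minute, deliver five pulses at 40 Hz and 250 µA. Average three stable peaks, perfuse 1 µM UK14,304 for eight minutes, and average three more. Repeat the measurement after eight minutes in the antagonist idazoxan at 1 µM.

An unchanged current lets the ordinary ratio stand. An irreversible decline suggests deterioration and calls for a vehicle control. Assigning a reversible decline to norepinephrine requires more, such as showing that removing those axons abolishes it. Until then, name it the α2-sensitive component, and report baseline and drug-resistant amplitudes for each genotype.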